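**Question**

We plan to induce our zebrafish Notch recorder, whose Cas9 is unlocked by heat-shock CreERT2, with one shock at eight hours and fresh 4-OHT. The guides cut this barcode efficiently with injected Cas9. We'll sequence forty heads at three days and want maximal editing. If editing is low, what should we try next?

**Best answer**

Most people would blame the guides, but yours cut well. Look instead at the single brief opportunity that cells get to become recorders. Wherever marking is incomplete, missed cells swell the negatives. In newly injured mouse hearts, a reporter overlooks most activated fibroblasts, probably through lag. Your unrecombined cells would likewise make Notch activity look rarer than it is.

Adding two widely spaced shocks seems to help little, probably because each supplies CreERT2 fleetingly. Keep your early shock and incubate overnight in 10 µM 4-OHT. At 24 hours, put embryos individually into PCR tubes with 100 µl of it. Program 16 cycles of 25 minutes at 37°C and 45 at 28.5°C, lid heating off, and replace the drug after four. Editing in juvenile brains rises from roughly 20% to 80%, with bigger deletions but no obvious extra mortality, though whole heads will probably read lower because they include non-neural tissue. Evidence is limited, so include single-shock siblings.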